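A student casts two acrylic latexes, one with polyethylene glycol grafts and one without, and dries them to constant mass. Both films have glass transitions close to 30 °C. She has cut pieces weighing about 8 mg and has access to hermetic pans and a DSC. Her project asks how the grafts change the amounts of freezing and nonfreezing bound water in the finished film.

Begin by submerging the weighed films in excess deionized water for seven days, before they go into pans.

**1. Why can she not simply add water to each pan?**

A prompt run probably gives water too little time to enter, even with repeated heating and cooling. She should expect total bound water to fall short by roughly a sixth to a half, and the freezing bound signal may never appear.

**2. What if the grafted film is still getting heavier on day seven?**

Such films can keep absorbing beyond ten days. She should compare both materials at the same stated soak time, show daily weights and avoid claiming equilibrium.

**3. How does she obtain the two amounts?**

She weighs and seals each wet piece, then heats, cools and reheats between −60 and 60 °C at 5 °C/min. On the next cooling, she divides each peak's heat by a stated crystallization enthalpy. This gives free water near −20 °C and freezing bound water around −40 to −50 °C. Subtracting both from total water gives nonfreezing water. She reports each per gram of dry polymer.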